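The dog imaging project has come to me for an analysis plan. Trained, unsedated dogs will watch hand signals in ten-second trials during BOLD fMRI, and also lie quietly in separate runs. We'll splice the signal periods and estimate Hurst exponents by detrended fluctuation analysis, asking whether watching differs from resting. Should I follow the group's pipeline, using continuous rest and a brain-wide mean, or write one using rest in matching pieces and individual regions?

The existing pipeline would save work, but only the task data would pass through the cutting step. When a measurement concerns how fluctuations grow with time, such a step can alter the answer. Applied to one condition alone, it becomes indistinguishable from the condition's own effect.

In people, intact task runs have lower exponents than rest. Joining short, phase-locked task segments generally raises the value, while segmenting rest lowers its value slightly, leaving the two close. The cause hasn't been pinned down, though the narrower fitting range may matter. If dogs behave similarly, which I can only suspect, our contrast would mix watching with splicing. A small overall gap might also persuade us that the signals do little, when averaging had concealed strong local differences.

I'll write the new pipeline. Task pieces will begin at signal onset, last ten seconds and stay in order. Rest will be cut to ten seconds too, then shuffled and matched for total length. I'll check intact against spliced exponents to learn whether dogs show the rise. I'll also try cutting rest with the real trial timing, which should reveal whether order and gaps matter. The reported result will be spliced task against segmented rest in each region, fitted over the same straight stretch of small scales.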